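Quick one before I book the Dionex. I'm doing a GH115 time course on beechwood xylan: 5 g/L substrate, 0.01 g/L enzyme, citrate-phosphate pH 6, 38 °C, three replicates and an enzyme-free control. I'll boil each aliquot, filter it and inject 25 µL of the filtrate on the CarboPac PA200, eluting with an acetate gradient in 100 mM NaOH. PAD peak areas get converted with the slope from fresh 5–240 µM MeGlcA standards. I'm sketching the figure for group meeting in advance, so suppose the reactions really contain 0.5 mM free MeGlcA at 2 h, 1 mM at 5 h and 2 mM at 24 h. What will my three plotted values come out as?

The supposed amounts are feasible, since this xylan holds roughly 2.5–3 mM bound MeGlcA. Once released, the sugar should largely survive brief boiling at pH 6 and pass through the filter, leaving polymer and denatured protein as the main retained material. Those losses should be minor.

The filtrate then reaches the column undiluted. Each 25 µL injection carries 12.5, 25 or 50 nmol, against 6 nmol for the highest standard, or about two, four and eight times the calibrated limit. At such loads, oxidation at the gold electrode generally stops rising in proportion to concentration. Undiluted citrate and phosphate may also distort the peak. Applying the low-range slope will therefore underestimate MeGlcA increasingly with time, and neither tight replicates nor a clean blank will reveal it.

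The plotted values will most likely fall below 0.5, 1 and 2 mM, with the first modestly low and the last substantially low, suggesting a premature plateau. Exact values cannot be predicted without measuring this detector's response. Diluting every filtrate 20-fold gives 25, 50 and 100 µM, all within the standards. Multiplying back should then recover about 0.5, 1 and 2 mM, and a second dilution of the 24 h sample will confirm proportionality.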